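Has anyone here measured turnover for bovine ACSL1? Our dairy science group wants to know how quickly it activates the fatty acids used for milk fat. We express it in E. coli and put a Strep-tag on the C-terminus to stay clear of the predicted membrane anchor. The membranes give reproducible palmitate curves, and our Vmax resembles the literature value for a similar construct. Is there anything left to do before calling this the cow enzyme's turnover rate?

You still need to compare it with enzyme whose C-terminus is untouched. In the related human ACSL6, a small tag at that end can mean around tenfold less activity per molecule than a tag at the front. Mouse ACSL1 may be affected too. A slowed enzyme gives perfectly reproducible curves, and your literature match could just mean that both constructs are slowed.

Put His6 and a short linker after the start codon, keep the whole anchor region, and end the reading frame at the natural last residue. In parallel but separate cultures, express that clone, untagged ACSL1, your Strep version and empty vector.

Determine enzyme amounts using one calibrated ACSL1 antibody, remembering the dimer band as well as the monomer. Run palmitate curves with less than a fifth of the substrate used. Turnover is the fitted, background-subtracted maximal rate divided by moles of ACSL1. Quote the untagged number if the tags change it.

Results from different groups conflict, and the bovine protein may tolerate your tag. Let this experiment tell you, and don't borrow the human factor as a correction.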